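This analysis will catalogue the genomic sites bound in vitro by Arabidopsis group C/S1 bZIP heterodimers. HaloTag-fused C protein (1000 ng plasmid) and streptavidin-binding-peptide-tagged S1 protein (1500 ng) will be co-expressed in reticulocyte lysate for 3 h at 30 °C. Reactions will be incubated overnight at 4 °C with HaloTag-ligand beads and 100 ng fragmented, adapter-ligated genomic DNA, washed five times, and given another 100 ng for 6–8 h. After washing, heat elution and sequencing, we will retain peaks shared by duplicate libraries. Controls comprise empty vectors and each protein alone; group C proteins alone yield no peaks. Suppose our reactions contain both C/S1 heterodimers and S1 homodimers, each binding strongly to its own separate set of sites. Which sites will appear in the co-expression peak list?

The co-expression peak list should contain the C/S1 heterodimer sites and lack the S1 homodimer sites. The beads covalently capture the HaloTag on the C protein, so S1 is retained only when it is paired with C. S1 homodimers can bind their own sites in solution, but their streptavidin-binding peptide gives them no attachment to HaloTag-ligand beads. They and their DNA will be removed in the washes, before the second DNA addition.

Capturing only one partner does leave another possible source of peaks, because the beads will also collect any C monomers or homodimers. For these to add sites to the list, they would have to bind specific genomic sequences well enough to survive washing. The C-only control tests exactly that and yields no peaks. Unpaired C protein may therefore occupy some bead capacity, but it will not supply a competing set of sites. S1 homodimers could also take up some DNA during the first incubation, but their sites are separate from the heterodimer's, and fresh library is added after they have been washed away.

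The straightforward reading therefore holds. Peaks shared by both duplicates and enriched over the empty-vector background will be assigned to the C/S1 heterodimer. Sites bound only by S1 homodimers will be absent, even though those dimers are present and active in the reaction, and no second affinity purification is needed to exclude them.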